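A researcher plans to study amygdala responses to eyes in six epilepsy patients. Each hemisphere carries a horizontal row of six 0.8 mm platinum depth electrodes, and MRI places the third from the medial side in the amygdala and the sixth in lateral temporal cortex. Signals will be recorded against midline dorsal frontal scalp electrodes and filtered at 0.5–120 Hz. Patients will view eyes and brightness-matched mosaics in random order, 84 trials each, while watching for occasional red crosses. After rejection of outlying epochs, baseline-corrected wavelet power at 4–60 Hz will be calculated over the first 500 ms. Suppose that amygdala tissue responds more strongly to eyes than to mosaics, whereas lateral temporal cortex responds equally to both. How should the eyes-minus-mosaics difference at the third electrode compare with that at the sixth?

A depth electrode records the voltage between its own position and the reference. Fields from nearby neurons are strong at a small contact and fall steeply with distance, whereas activity from remote sources, or at the reference itself, appears in much the same form across the row. Wavelet power then measures the size of these fluctuations at each frequency and time.

With a frontal scalp reference, one might wonder whether a response to eyes at the third electrode really arose elsewhere. To erase the expected contrast, such a signal would have to differ between eyes and mosaics and be large enough to swamp the local response. Scalp signals are generally considerably smaller than intracranial ones, however, and both electrodes share the same reference, so a widespread contribution would show at the sixth as well. It is unlikely to remove a difference generated in the tissue immediately around the third. The sixth also lies a few centimetres from the amygdala and should receive little of its field. Its own cortex may respond vigorously, but equal responses to the two stimuli cancel on subtraction.

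The eyes-minus-mosaics power difference should therefore be positive at the third electrode, at the times and frequencies where the amygdala responds, and near zero at the sixth. In the analysis, this would appear as a stimulus-by-electrode interaction, with the larger effect of eyes at the amygdala site.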